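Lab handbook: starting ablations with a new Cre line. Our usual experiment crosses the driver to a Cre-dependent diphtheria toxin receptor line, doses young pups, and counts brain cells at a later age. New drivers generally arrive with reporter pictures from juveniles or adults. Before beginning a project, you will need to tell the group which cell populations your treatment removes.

1. Image reporter pups at the age you will inject, including every region you will count. Older animals can mislead because fluorescence may vanish even though recombination is irreversible.

2. Put faintly labeled populations on your list of possible casualties, since a little receptor can be lethal.

3. Stain treated brains for dying cells and microglia on every day until the endpoint. Off-target death can crest five or six days after injection and quickly clear, though timing needs measuring for each line.

4. Confirm losses against toxin-treated Cre-negative littermates, because label alone does not prove killing.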